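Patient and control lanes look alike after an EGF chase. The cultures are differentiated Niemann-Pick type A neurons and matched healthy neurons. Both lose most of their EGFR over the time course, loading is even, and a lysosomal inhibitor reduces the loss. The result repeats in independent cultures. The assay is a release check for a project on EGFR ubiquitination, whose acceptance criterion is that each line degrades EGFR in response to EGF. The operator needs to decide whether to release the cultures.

A hasty verdict of "inconclusive" would hold back cultures that have passed. Matching curves need further investigation when they are used to argue that all receptor degradation is intact or that a therapy has no benefit. Storage disorders can spare EGFR while affecting other cargo, so those conclusions call for testing a receptor with a different uptake route, such as CAR, in differentiated cells.

Here the acceptance criterion concerns EGFR alone, and it was measured directly in the neurons that will be used. The behavior of other receptors has no bearing on release. Complete the routine check as follows.

1. Verify that the starting bands are not saturated.
2. Divide each EGFR signal by its actin signal, then divide by the baseline ratio and multiply by 100.
3. Confirm that each line meets the project's threshold for receptor loss.
4. File the inhibitor control as support for lysosomal involvement.

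If these checks hold, release the cultures and record that EGF-induced EGFR degradation is preserved in both lines. No additional assay is needed.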